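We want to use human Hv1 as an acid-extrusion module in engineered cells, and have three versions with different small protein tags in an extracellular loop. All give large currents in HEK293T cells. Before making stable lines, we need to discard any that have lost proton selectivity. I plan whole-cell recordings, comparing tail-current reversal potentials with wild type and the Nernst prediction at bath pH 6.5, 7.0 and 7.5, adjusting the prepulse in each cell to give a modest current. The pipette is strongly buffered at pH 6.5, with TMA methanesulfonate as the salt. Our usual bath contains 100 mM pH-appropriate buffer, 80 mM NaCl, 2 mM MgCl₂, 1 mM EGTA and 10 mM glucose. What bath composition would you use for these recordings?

Think first about what a failed construct would conduct. In your engineered cells it will face abundant sodium and chloride, so those are leaks you need to reveal. Your pipette contains bulky ions, while your usual bath supplies both small ones.

With the inside at pH 6.5, a proton-selective channel should reverse near zero, minus 29 and minus 58 millivolts in your three baths. Sodium permeability would pull those values positive, and chloride permeability would also disturb the pattern. Replacing the bath salt with TMA methanesulfonate would give clean recordings, but a damaged channel that excluded bulky ions could then pass. The sodium chloride is doing useful work.

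Could anything make a good construct look bad? Large outward currents deplete internal protons, but strong buffering and modest prepulse currents address that. Endogenous currents and seal leak should be small beside well-expressed Hv1 tails, and wild type shares them. Junction potentials need only the routine correction. EGTA helps by binding inhibitory trace zinc, and neither magnesium nor glucose gives cause for concern.

Sodium does bring one specific risk. HEK293T cells have sodium-proton exchangers, and an acidic, sodium-free interior facing 80 mM sodium strongly favours proton extrusion. Pipette buffer opposes this, but must diffuse in while the exchanger runs continuously. A rise of just 0.2 pH units would shift reversal about 12 millivolts positive, the same direction as a sodium leak. Because the error depends on each cell's access resistance, comparison with wild type may not cancel it neatly. Inhibiting the exchanger deals with this while preserving the sodium challenge.

I would keep your bath of 100 mM appropriate buffer, 80 mM NaCl, 2 mM MgCl₂, 1 mM EGTA and 10 mM glucose, adding 10 micromolar cariporide at every pH. Record wild type first to confirm clear tails and nearly Nernstian reversal in that solution, then discard versions that reproducibly depart from it. I am fairly confident this will expose a meaningful loss of selectivity without condemning a sound channel.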